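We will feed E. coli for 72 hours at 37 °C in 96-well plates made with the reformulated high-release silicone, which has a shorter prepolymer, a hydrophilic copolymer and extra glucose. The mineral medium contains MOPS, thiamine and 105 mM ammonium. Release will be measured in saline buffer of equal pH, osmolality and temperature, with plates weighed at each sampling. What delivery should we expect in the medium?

Review: Three days of evaporation could inflate the glucose readings, but the weighings allow that to be corrected. I also considered the use of buffer to predict behaviour in a fuller recipe, which fails when something left out changes the device's output. With standard FeedPlates, ammonium does just that, roughly halving measurable glucose, possibly by a reaction inside the matrix. On those plates this design would overestimate the feed about twofold.

That error requires a sensitive matrix, however, and the proposal specifies the high-release formulation, whose delivery is almost independent of ammonium, pH and osmolality. Which of its modifications is responsible is unknown, but the prediction doesn't depend on knowing. Expect buffer and medium to agree closely, at about 25 mg per well over 72 hours, including a larger initial burst than standard plates give. Go ahead with the buffer measurement as written.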